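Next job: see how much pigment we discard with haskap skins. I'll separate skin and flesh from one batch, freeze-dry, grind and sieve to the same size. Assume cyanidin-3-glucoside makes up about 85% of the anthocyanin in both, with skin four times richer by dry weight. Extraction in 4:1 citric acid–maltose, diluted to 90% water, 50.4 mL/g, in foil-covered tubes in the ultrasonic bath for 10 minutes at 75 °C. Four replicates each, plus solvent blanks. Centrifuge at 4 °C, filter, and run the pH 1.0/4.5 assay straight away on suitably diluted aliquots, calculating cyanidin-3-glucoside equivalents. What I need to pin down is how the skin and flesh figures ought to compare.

I'll put rough numbers on it first. If skin holds 60 mg/g and flesh 15, then 50.4 mL/g gives about 1.2 and 0.3 mg/mL. Both should dissolve comfortably in warm, acidic water, so the skin extract won't hit a ceiling. Fine particles should release most of their pigment within minutes, whereas thermal loss at 75 °C and about pH 2 takes hours to reach half. I'd expect only a few percent loss, in similar proportion for both tissues.

Could the solvent favour or alter particular anthocyanins? At 90% water it is essentially a citric acid and sugar solution, which keeps them in their stable coloured form, and ten minutes is too short for much hydrolysis. Both tissues are also 85% the same compound. Even losing all the minor pigments from just one tissue would only move the ratio to about 3.4 or 4.7, and realistic selectivity would be far smaller and shared.

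The thing that might run out is the pH 4.5 buffer, because the extract contains roughly 0.35 M citric acid. But my example concentrations need about 80-fold dilution for skin and 20-fold for flesh to bring absorbance near 0.9. That leaves at most about 18 mM citric acid against the usual 0.4 M acetate, lowering the pH by a tenth or two and the flesh result by a percent or two. I'd check the pH of that mixture once, especially if the flesh needs less dilution.

So I expect skin to read about four times flesh in cyanidin-3-glucoside equivalents per gram dry weight, roughly 3.5 to 4.5 after dilution correction, with blanks near zero. To get the amount discarded, I'd multiply each figure by that tissue's total dry mass. If skins were 20% of the dry matter, for example, they would carry half the berry's pigment.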